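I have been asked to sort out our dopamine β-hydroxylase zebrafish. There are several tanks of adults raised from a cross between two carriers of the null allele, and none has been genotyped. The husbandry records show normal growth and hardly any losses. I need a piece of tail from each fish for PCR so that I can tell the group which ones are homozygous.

Before booking the bench, I need to think about the anesthetic. About a quarter of these fish should be dbh−/−, and such adults often die after the usual 0.16 mg/ml tricaine, although they survive 0.08 mg/ml. I cannot spot them by eye, so everyone gets the half dose, beginning with fish one. Waiting for trouble would cost me the animals I am looking for.

I will mix 4 ml of buffered 4 mg/ml stock with 196 ml of system water. Each fish goes in alone, and I will cut once it has tipped over and ignores a gentle pinch while still breathing regularly. That may take longer, but I will not top up the bath. Any fish that keeps responding can recover unclipped while I ask the vet. After clipping, I will use fresh water immediately, flush the gills if needed, and look again that evening and next morning.

The dose rests on one lab's experience, so I will genotype any casualties. Homozygotes also sometimes die around mating, so I should keep carriers as breeders.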